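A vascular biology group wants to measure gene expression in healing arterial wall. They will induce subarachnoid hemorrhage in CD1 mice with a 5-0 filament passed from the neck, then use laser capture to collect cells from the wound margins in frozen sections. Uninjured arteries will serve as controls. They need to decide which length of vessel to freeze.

A stiff filament tends to travel straight, so it can exit wherever the artery turns. Just inside the skull, the carotid demands a turn of 180° minus its angiographic angle. That is about 55° in C57Bl/6 mice, where punctures usually appear proximal. The gentler CD1 turn, about 16°, should let more filaments pass, but expect roughly half to exit proximally anyway. Therefore freeze everything from the carotid canal's inner opening to beyond the bifurcation. This explanation is unproven and filament size may contribute, so check exits in fresh cadavers with the filament left in.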